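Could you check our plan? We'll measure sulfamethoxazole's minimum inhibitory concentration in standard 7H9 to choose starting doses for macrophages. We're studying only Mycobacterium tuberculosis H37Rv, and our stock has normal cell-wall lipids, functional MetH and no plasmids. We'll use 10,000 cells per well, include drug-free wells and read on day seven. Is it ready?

Whenever a plain medium represents a host, I ask whether a missing cue could hide an effect. Some overactive ERBB4 growth receptors, for example, reveal themselves only after prolonged growth factor deprivation.

The candidate here is vitamin B12, absent from 7H9 but apparently obtained from host cells. It represses the methionine synthase MetE. In strains such as CDC1551, whose other synthase, MetH, is defective, this traps folate and makes sulfonamides far more potent than broth suggests.

Your MetH works, however. When B12 arrives, it takes over and keeps recycling folate, so that large shift isn't expected. Run the 7H9 assay as written and use it to choose your H37Rv starting doses.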